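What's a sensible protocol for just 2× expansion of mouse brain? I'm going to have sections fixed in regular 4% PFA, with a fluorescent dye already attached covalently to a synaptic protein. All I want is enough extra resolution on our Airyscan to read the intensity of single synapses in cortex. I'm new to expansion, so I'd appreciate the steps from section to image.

The usual route is to anchor, embed, soften with protease or hot SDS, and expand, but for your purpose that is one step too many. With light anchoring and a gel high in acrylamide and low in acrylate, fixed mouse brain reaches about 2× in pure water without visible cracks. The idea behind omitting softening is to preserve your dye, though how much signal it saves in this gel isn't established.

Here is what to do:

1. Put the sections in PBS with 0.033 mg/ml acryloyl-X for an hour.
2. Move them into PBS plus 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml APS, 2 mg/ml TEMED and 20 µg/ml 4-hydroxy-TEMPO. Keep them shaking on ice for 30 minutes.
3. Let them set in chambers for an hour at 37°C.
4. Cut away excess gel and do three pure-water washes of an hour each.
5. Hold each gel flat in a glass-bottom well with a coverslip and silicone grease. If it slides, use wells precoated with 0.2 mg/ml poly-L-lysine containing 1:500 Photo-Flo.
6. Run Airyscan with a 40×/1.2 water lens and 57 × 57 × 230 nm voxels.

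Try this on a section you can afford to lose. The lack of cracks is based only on inspection, and not every lab gets the same result. With a recipe using more acrylate, crosslinker and anchor, unsoftened brain typically cracks or deforms in water. The reason is unknown, so don't mix protocols.

Take before and after images, check distances between landmarks, and look for damage. Individual voxels will look dimmer because the dye spreads through about eight times the volume. To judge real loss, subtract background and total the fluorescence through the same piece of tissue. If it's too dim, revisit labeling and imaging rather than adding digestion.

If the test section tears or warps, save the others while you review recipe, fixation and thickness, and pilot any adjustment. If it's intact, evenly about 2× and bright enough, do the rest in water with no softening.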